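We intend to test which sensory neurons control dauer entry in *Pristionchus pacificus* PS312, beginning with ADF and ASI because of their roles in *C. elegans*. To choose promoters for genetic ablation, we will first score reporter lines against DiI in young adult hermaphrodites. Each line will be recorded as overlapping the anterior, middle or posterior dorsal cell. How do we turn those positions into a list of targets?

Start with what the image contains. A cell's rank in the row counts only neighbors that take up dye. Rank therefore carries names between species only if the same neurons fill in the same order.

Axon route does not depend on that assumption. ADL's axon bypasses the commissure and branches dorsally and ventrally. It belongs to position two in *C. elegans* but position three here, so position three is AM2 (ADL).

Counting forward makes position two, AM4, the likely ASK. Position one, AM9, bears two cilia on a bulbous base, making it the likely ADF. On this reading, no position remains for ASI.

To apply this, stain separate batches with DiI and DiO. If the sole dorsal DiO cell matches position three, count forward from it. Otherwise, verify the stain in *C. elegans* and trace axons.

The map is for young adults, so confirm which cells each promoter labels in larvae before ablating. Choose anterior-cell lines for AM9 (putative ADF), assign posterior-cell lines to ADL, and seek an ASI driver outside the trio.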